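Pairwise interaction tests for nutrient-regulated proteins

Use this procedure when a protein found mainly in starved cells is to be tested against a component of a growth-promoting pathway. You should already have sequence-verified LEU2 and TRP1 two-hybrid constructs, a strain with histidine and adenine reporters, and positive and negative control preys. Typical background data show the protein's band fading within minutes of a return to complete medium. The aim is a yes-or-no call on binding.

1. Plan to inhibit the proteasome first. Nutrients in normal agar can trigger prey destruction and produce false negatives, while inhibiting the upstream growth kinase can prevent colonies altogether.
2. Supplement synthetic dextrose agar at 55°C to **75 µM MG-132, 0.003% SDS and 0.5% DMSO**. One liter takes 5 mL of 15 mM drug in DMSO and 0.3 mL of 10% SDS. Standard strains need the SDS for good uptake.
3. Pour −Leu/−Trp plates and versions also lacking either histidine or adenine, because double selection can miss weak binding. Include DMSO/SDS-only counterparts to expose drug toxicity.
4. Spot all pairs in tenfold steps from OD600 1, so that growth differences are visible.
5. After three days at 30°C, record binding where the test exceeds the negative control under selection, provided their −Leu/−Trp growth is comparable.
6. Treat the dose as provisional, because validation is sparse. Reduce it if it impairs controls, and trust negatives only after blotting shows stabilization.
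7. Confirm positives independently, as proteasome inhibition affects many proteins.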